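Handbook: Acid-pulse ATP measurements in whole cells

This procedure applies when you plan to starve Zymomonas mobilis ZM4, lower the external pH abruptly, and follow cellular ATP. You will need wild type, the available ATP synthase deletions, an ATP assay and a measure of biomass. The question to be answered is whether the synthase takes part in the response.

1. Grow wild type and, where available, both the F1 and FO deletions aerobically. The mutants need oxygen to grow, and either one alone gives an incomplete picture. After starvation, the F1 deletion shows no ATP rise with acid, whereas the FO deletion shows a clear rise that is smaller than wild type's.

2. Hold every strain for three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, containing 2 mM magnesium sulfate. Comparisons require identical starvation, and these are the conditions under which the behavior described here is known.

3. Divide each suspension in two, and measure biomass and starting ATP. You will need these to express the results as absolute amounts.

4. Pulse one half with acid and the other with 5 mM glucose, running the strains side by side. Never omit the glucose half. Glycolysis makes ATP without the synthase, so a mutant that lacks only synthase output should still respond. The F1 deletion gives just a weak fold rise here, while the FO deletion's is comparable to wild type's.

5. Tabulate ATP per biomass before and after glucose, along with the difference. Flag a mutant as an impaired blank if it gains less and ends lower than wild type. Ratios cannot settle this, because a strain that starts high can show a small fold change despite making plenty of ATP.

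6. By default, subtract neither mutant from the wild-type acid trace. Treating the flat F1 trace as background credits the entire rise to the synthase and assumes that the mutant's other routes work normally. Substituting the FO trace could also misstate the share, since the cause of its acid response is unknown and a normal glucose response does not qualify it as a blank.

7. Plot each strain's acid and glucose responses together. Where the acid-induced rise disappears without F1, record it as consistent with synthase activity and keep the conclusion qualitative.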